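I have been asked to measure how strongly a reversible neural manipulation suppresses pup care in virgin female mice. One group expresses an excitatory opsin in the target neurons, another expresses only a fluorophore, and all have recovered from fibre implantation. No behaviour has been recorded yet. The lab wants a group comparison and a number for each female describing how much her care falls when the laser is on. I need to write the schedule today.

A hasty result could label susceptible females as resistant. I would naturally collect baselines first, but every pup test teaches parenting. With perifornical urocortin-3 neurons, even one unstimulated first encounter can establish care that stimulation no longer overrides. Familiarisation and screening carry the same risk, and counterbalancing exposes half the cohort.

So I will keep the females pup-naive, habituate them to the room and tether without pups, and run laser ON, OFF, ON, one day apart. Controls get identical order and light.

Each home-cage test will last five minutes from first snout contact, with two pups aged one to four days placed opposite the nest. I will remove them promptly afterwards, or immediately if one is bitten. I will record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length, keeping non-retrievers with censored latencies.

My main test is the group-by-session interaction. Controls should improve while stimulated females worsen in session three, so an unremarkable first day is no reason to stop.

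For each female, I will calculate d = OFF − second ON for fraction retrieved and fraction of time in the nest with pups. To correct for practice, I will use z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. The average of the two z values is her score, with higher meaning more suppression.

That score is unvalidated and noisy. Before calling it a trait, I will check that controls improve, that scores vary more among stimulated females and agree with latency changes, and that locomotion, expression and fibre placement do not explain them. I will also compare groups during OFF, since lingering suppression would shrink scores.

This design cannot separate acute from cumulative effects. Evidence for the order effect is thin and comes from one circuit, so for any other I will pilot both orders if animals allow.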